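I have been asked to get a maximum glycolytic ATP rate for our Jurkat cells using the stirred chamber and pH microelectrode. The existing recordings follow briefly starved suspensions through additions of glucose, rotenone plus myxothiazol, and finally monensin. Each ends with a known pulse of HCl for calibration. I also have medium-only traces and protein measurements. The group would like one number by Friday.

My electrode reports pH changes whatever their source, just as a plate analyzer does. With these drugs, cells can appear glycolytic without any sugar. Medium-only traces won't capture that, and with respiration stopped I have no CO₂ term to subtract. I'll plan for something near a sixth of the glucose signal, though that is poorly established beyond one cell line and protocol.

So I need more runs, splitting each batch among glucose, glutamine alone and pyruvate alone. Starvation, additions and timing must match. I'll use the slopes after monensin, since glutamine could look flat beforehand.

For each medium, I'll subtract blank drift, divide by the pH change per pmol of HCl, and normalize to protein at one ATP per proton. That gives G with glucose and an apparent capacity B without it.

The group will get G, B and B/G, plus each batch's G − B as a sensitivity estimate. I can't assume the background persists with glucose. If they need a firm absolute value, I'll compare lactate with acid in the glucose and glutamine runs.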